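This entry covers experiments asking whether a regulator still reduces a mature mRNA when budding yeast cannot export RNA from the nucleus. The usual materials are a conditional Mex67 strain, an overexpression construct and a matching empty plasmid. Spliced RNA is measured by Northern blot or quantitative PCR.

1. Use mex67-5 rrp6Δ. With the export block alone, the nuclear exosome can deplete the target and hide further repression.
2. Run an empty-plasmid time course at 37°C. Harvest when old mRNA has mostly decayed but spliced signal remains plentiful, because prolonged heat can also deplete it.
3. Calculate 1 − S(construct)/S(empty) from matched, SCR1-normalised spliced signals, so that shared losses are not credited to the regulator.
4. Verify that the deletion raises your target and the regulator lowers it again, because this approach has not worked in every lab.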